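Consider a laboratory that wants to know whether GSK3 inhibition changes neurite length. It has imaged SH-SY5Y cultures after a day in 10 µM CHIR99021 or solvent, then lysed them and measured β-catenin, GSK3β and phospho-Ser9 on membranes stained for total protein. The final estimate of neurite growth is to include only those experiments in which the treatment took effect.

The estimate depends on a sound inclusion rule. Requiring unchanged GSK3β seems natural for a kinase inhibitor, yet this exposure can reduce the amount of the enzyme as well as its activity. Such a rule would exclude successful experiments. The phospho-Ser9/total ratio is also unsuitable, because a shrinking denominator raises it without any gain in phosphorylated protein.

For each target, calculate:

Fold change = (treated band/treated lane stain) ÷ (solvent band/solvent lane stain).

Include an experiment when lane staining is comparable and β-catenin rises beyond the variation among solvent replicates. Derive that threshold from several independent pilots under the same conditions, preferably verified with a Wnt reporter, and confirm that it accepts those pilots while rejecting solvent-only pairs. Phospho-Ser9 is descriptive only, and any ratio should appear with its numerator and denominator.

The written rule should permit a loss of GSK3β. Because that loss is not universal and has no established size, it should not be compulsory without local validation. Compare neurite lengths once inclusion is settled.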